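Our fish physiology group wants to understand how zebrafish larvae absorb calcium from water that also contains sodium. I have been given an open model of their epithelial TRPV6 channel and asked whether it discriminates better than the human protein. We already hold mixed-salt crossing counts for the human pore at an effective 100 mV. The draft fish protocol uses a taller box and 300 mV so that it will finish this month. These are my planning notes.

As drafted, this could manufacture a species difference. Where selectivity depends on resident calcium blocking sodium, a strong field can cut the simulated ratio more than tenfold. The fish channel might look indiscriminate simply because I pushed it harder. A linear current–voltage plot in one salt would offer no reassurance.

Above all, then, both proteins must run at the same effective voltage, about 100 mV or less, in the same solutions. Copying the human field value won't achieve that in a taller box. I need E = V/(fLz), where f scales the charges and Lz is the box height. The missing events must come from more replicas and more time, probably tens of microseconds. Anything run at 300 mV will be labeled and presented apart.

Both models also need consistent parameters. I will scale the ions and charged residues, delete overlapping NBFIX entries, and fit calcium's radius to a 0.242 nm distance from water oxygen. The CaV1 value of f = 0.87 may not transfer, so I will tune against measured conductance near 100 mV and reserve other cations or mutants for validation. For N crossings over time t, I use Nq/(tV), keeping q at its formal value.

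Next comes the block itself. For each protein and voltage, I will measure sodium conductance and filter occupancy with calcium present and absent.

I will attach counting intervals before claiming any difference, because ratios resting on three or four sodium ions can easily differ twofold by chance. Free-energy calculations will provide a second view, provided they include the arriving ion that drives knock-on. They omit the field and competing pathways, so exp(ΔΔG‡/RT) cannot replace counting.

TRPV pores appear to share CaV1's voltage sensitivity, but the threshold is poorly mapped. A further series at a lower voltage would show whether my ratios are still changing.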